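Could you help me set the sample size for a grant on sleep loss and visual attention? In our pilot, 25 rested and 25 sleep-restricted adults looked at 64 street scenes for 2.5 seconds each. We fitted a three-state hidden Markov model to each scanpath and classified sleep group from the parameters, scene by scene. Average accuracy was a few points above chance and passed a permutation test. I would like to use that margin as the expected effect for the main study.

First establish how much of that margin belongs to one particular fitting run. These models are initialized randomly, and with brief recordings a change of seed can move average accuracy by a few points, which is your entire effect. Your permutation test was conditional on one set of models and never saw this variation.

1. Commit to ten or more seeds, then repeat all the fitting under each. Hold the number of states and their ordering rule constant. This step matters most.

2. Reduce the parameters to one principal component, since 50 scanpaths support few features. Admit others only through nested cross-validation.

3. Cross-validate each scene for each seed. Keep held-out people out of scaling, component estimation and classifier training, and never standardize the sleep groups separately.

4. Generate about 2,000 permutations of participants' group labels and rerun step 3 with that same set for every seed. If permuted accuracy averages well over 50%, investigate leakage before continuing.

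5. Tabulate mean accuracy, median accuracy, empirical chance and p for all seeds. Judge medians against permuted medians, since skew can lift their baseline.

6. Average across scenes and seeds. If b of the B permuted averages equal or exceed this value, p = (1 + b)/(1 + B). This combined test is a sensible but untested extension, so show it beside the table. Run more seeds until the between-seed SD divided by √(number of seeds) is small compared with your margin.

Base the sample size on the seed-averaged margin, and allow for a smaller true effect, because refitting the same 50 people is no replication. Never use the most favourable run. If only some seeds are significant, describe the pilot as fragile in the application.

Examine fixation counts and durations too, as sleep loss could alter them despite poor classification. Longer viewing might stabilize the models, but check that with the same procedure before budgeting around it.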